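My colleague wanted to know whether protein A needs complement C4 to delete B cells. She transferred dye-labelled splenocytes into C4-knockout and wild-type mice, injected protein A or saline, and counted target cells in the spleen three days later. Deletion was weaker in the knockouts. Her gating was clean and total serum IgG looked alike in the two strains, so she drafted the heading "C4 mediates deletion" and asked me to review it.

So far, her data show only that depletion is lower in this strain. Protein A works through complexes with the recipient's IgG, and mice that have always lacked C4 may supply different antibodies. Poorer complexes could produce the whole deficit. Similar totals do not settle this, because one subclass can support full deletion while the same amount of another supports none that is detectable.

The decisive change is to supply both strains with the same IgG before challenge. I recommended this repeat.

1. Set up eight groups by crossing genotype, protein A or saline, and added IgG or none. If mice are limited, keep the four receiving IgG.
2. Bleed beforehand to measure subclasses and total IgG.
3. Inject every supplemented mouse, saline controls too, intraperitoneally with 1 mg of polyclonal human IgG from a single lot. Do not substitute a monoclonal, which can make the challenge fatal.
4. After 24 hours, transfer labelled cells from one donor pool, preferably with distinguishable target and non-target B cells. Challenge four hours later.
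5. Collect spleens at 72 hours and confirm serum IgG. An earlier harvest could mistake slow deletion for reduced deletion.
6. For each genotype and IgG condition, compute 1 − (treated target recovery / mean saline recovery). Give the strain difference with its confidence interval, and compare saline groups to check that IgG itself removes no cells.

If the knockouts still lag, a direct role for C4 is more credible. If they catch up, her heading should read "C4 is not required under these conditions". Either way, she should cross-check downstream in C3 knockouts and by acutely depleting complement in wild-types, which avoids developmental differences.

Rescue would not prove that the knockouts' antibodies were abnormal, since that takes measurement. The method also rests on small experiments, and added IgG might conceal a partial contribution. She can look for one by repeating with a submaximal protein A dose.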